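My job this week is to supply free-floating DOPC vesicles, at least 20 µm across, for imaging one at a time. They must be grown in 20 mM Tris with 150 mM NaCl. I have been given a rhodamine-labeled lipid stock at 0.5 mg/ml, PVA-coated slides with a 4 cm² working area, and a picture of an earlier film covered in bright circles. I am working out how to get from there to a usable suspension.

With this much NaCl, those circles are probably hemispheres jammed together on the PVA. Tapping would serve me in low salt, but here it would release whole clumps, and sonicating would cost me size and quality. I need them to grow apart, so I will spread only 1.3 × 4 ÷ 0.5, or about 10 µl, giving roughly 1.3 µg/cm². Once they have swollen, I will ease 200 µl back and forth just above the film. That load is only a first guess, so I will reduce it if the transferred vesicles are clustered.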